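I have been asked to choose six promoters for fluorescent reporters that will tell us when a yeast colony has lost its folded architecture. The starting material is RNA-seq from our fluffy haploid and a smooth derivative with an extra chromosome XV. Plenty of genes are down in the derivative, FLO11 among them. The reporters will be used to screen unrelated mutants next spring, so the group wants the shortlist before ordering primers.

Most people would sequence flo11Δ and pick the strongest hits it shares with the disome. That could leave me with six reporters of Flo11 loss. The deletion shifts many genes, including its own regulators TEC1 and MGA1, and can mimic an aneuploid that represses FLO11. Losing the folds may itself change very little.

Before choosing, I will make two isolates each of cis3Δ and flo11Δ in the parent and sequence them beside both original strains. The cis3Δ colonies must be equally smooth and keep most of their FLO11 transcript. I will calculate log2 changes against the parent, normalizing without chromosome XV and subtracting one for its genes.

A promoter qualifies only if its gene moves by a similar amount in every smooth strain. Anything shared by just flo11Δ and the disome comes off the list. If fewer than six survive, or none, I will tell the group so.

Support for cis3Δ comes from one background on rich medium, so I will do all this on our screening plates.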